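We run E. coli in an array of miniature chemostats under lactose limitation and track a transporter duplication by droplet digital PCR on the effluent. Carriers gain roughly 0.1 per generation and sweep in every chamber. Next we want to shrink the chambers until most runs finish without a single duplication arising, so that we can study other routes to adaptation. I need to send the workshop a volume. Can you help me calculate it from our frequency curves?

Your volume scales inversely with the formation rate. For a rate μ per division and B total divisions, including inoculum growth, the chance of no duplication is about exp(−μB).

Avoid taking μ straight from a Wright–Fisher fit. Small chambers read by PCR still have overlapping generations, nutrient-limited growth and a start-up period. At your s, expect that model to get fitness right but exaggerate μ around three- to fivefold, even with matched effective size and convincing curves. You would order chambers several times smaller than necessary.

Instead, simulate your present chambers from inoculation, tracking lactose, ancestors, carriers and other beneficial mutants, with Poisson divisions, washouts and mutations. Add PCR measurement noise, train a neural posterior estimator on 10,000–100,000 simulations, and fit each chamber.

The bias is poorly mapped across devices. Measure yours by fitting both models to simulated chamber data with known rates, recording the rate ratio and interval coverage.

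For 90% duplication-free runs, choose a volume giving B ≤ 0.105/μ, using the chemostat estimate. Because that estimate remains model-dependent, test a prototype before ordering the array.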